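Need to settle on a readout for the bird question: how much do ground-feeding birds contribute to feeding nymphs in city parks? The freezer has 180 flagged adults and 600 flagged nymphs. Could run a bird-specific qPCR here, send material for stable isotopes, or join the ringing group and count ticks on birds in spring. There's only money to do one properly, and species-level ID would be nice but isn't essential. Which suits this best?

I'd join the ringing group, because counting nymphs on birds ties the host to the right stage and gives you species. Larval meal DNA can survive both moults, so a bird signal in a flagged adult could come from either meal, even when it is the only host detected. How often this happens is uncertain and may not hold everywhere, so check it if you can borrow adults reared on different known hosts at each stage.

Count larvae and nymphs separately, and combine burdens with bird densities to estimate how many nymphs birds feed. Their share of all nymphal meals also requires equivalent mammal data.

If you need that share and can accept a range, use qPCR on both stages:

1. Choose a published assay for a short, multicopy bird target, ideally under about 150 bp, since the remnant DNA is scarce and degraded. Check it against local ground feeders (ask the ringers for shed feathers), and against mammal and tick DNA.
2. Pair it with a mammal assay of similar sensitivity. Often only about half of questing ticks yield any host, and you need to distinguish a mammal meal from a failed detection.
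3. Pilot on 20 to 30 adults. Surface clean them, extract individually into 30 to 50 µl, and run triplicates with extraction blanks, away from any bird samples.
4. Run the rest, plus nymphs, which tell you who fed larvae. For each stage, report birds as a share of host detections, alongside the detection rate, keeping both hosts in mixed adults and labelling adult meals as stage unresolved. With 90 detections and a bird share of 20%, the 95% interval is roughly eight percentage points either way, too wide for ranking parks.
5. Sequence the positives if the amplicon is informative, or retest them with species assays, since a general bird signal doesn't prove a ground feeder.
6. Estimate the bird share of nymphal meals as (A − fL)/(1 − f), where A and L are the bird shares in adults and nymphs, and f is the unknown larval fraction of adult detections. Vary f widely, excluding impossible shares, and keep only conclusions that hold throughout. This assumes comparable cohorts and detectability, and covers only nymphs that survived to adulthood.

Stable isotopes become attractive if the pilot recovers almost no host DNA, but they need local host references, and birds and small mammals with similar diets can overlap.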